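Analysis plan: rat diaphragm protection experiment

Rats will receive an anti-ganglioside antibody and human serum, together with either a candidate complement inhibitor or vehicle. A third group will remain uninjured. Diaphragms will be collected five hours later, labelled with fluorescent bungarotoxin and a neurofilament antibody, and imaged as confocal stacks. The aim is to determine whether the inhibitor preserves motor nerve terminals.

The primary outcome will be each rat's percentage of terminals with continuous branching. Recently damaged neurofilament can break apart yet remain in place and stain, so intensity or occupancy could make vehicle animals appear protected.

Because this concern rests on limited mouse evidence, we will first compare injured and uninjured rat tissue at five hours and fix our criteria with reference images.

At least 100 endplates per rat will be chosen in the bungarotoxin channel alone. A blinded observer will class each terminal as normal (continuous, well-defined branches), fragmented (disconnected pieces or puncta of any brightness) or absent (background only), tracing suspected breaks through the stack.

We will calculate 100 × normal / (normal + fragmented + absent) and compare groups with rats as replicates. Fragmented terminals will always count as injured. All three categories will be reported, and intensity will be secondary.

Validation requires overwhelmingly normal uninjured tissue, agreement from a second blinded observer and similar antibody deposition in both injured groups. Scores will be interpreted alongside complement deposition and breathing.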